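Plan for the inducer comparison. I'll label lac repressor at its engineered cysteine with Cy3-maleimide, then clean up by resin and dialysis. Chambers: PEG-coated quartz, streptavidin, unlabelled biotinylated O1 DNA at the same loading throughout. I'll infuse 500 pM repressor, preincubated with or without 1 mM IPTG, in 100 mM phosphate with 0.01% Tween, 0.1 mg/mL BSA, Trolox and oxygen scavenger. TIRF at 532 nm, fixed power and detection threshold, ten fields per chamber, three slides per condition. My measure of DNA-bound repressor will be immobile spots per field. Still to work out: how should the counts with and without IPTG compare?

Your camera will count any Cy3 that stays still near the quartz, so repressor stuck to coating defects or streptavidin will look like repressor on O1. If there were no operator binding at all, you would see similar counts with and without IPTG. To hide the induction response, though, sticking would have to rival specific binding. With PEG, BSA, Tween, free dye removed and only 500 pM protein, it should be a small background at ordinary DNA loadings. A chamber without DNA would measure it.

The other question is whether induced repressor would still occupy the DNA, since IPTG weakens operator binding roughly a thousandfold without abolishing it. Both conditions could remain near saturation if the induced dissociation constant stayed well below 500 pM, but that is implausible at the ionic strength of 100 mM phosphate. As a rough illustration, a shift from 100 pM to 100 nM would take occupancy from about 80% to below 1%. Your 1 mM IPTG is ample, and nonspecific DNA contacts at this salt should be too brief to give many immobile spots. IPTG also has no appreciable absorption at 532 nm and should not quench Cy3, so lost spots should mean lost binding.

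You should see many more immobile spots without IPTG, with the induced counts falling close to the surface background. A drop of severalfold to tenfold or more is a reasonable rough expectation. Its size will probably be limited by that background, so it will demonstrate reduced operator occupancy without measuring the full change in affinity.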